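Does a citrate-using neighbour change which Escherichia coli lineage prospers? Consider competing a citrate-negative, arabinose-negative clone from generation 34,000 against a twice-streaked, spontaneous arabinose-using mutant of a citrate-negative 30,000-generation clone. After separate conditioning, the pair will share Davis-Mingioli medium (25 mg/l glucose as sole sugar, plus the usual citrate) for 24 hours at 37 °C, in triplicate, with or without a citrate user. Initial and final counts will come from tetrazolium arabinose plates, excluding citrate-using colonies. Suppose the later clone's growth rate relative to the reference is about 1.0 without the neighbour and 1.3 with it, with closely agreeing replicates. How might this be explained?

On tetrazolium arabinose plates, arabinose-negative cells form red colonies and arabinose users form pale ones, so the two competitors can be counted separately. Each clone's growth is the logarithm of its final count over its initial count, allowing for dilution, and the ratio of these values gives the relative rate. It covers the whole 24 hours, including any growth after the glucose runs out.

Could the marker, or another mutation picked up while selecting it, have handicapped the reference? The medium contains no arabinose, so the marker should have little effect, and the same reference is used with and without the neighbour. A general handicap would therefore raise both values. To create the rise from 1.0 to 1.3, a chance mutation would have to impose a large cost only when the citrate user is present, which is very unlikely in a spontaneous arabinose mutant. The difference can reasonably be attributed to how the two lineages respond to the neighbour.

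The likeliest explanation is cross-feeding. Citrate-using E. coli import citrate through the antiporter CitT, which exports succinate and related four-carbon acids, such as fumarate and malate, in exchange. This medium contains far more citrate than glucose, so even a modest release of these acids provides a substantial extra food supply for cells that cannot use citrate themselves.

Without the neighbour, the two clones depend on glucose and do about equally well. With it, a clone that takes up and grows on the released acids more readily can keep dividing after the glucose is gone. The 30,000-generation clone predates the rise of citrate users in this population, whereas the later clone's lineage lived alongside them. The later clone has most likely adapted to feed on their by-products, and so completes about 30 percent more doublings than the reference when a citrate user is there to supply them.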